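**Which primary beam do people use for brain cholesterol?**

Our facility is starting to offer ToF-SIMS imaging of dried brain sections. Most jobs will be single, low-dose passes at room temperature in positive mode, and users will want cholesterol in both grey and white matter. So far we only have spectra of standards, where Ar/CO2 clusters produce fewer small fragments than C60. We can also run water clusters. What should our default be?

Make water your provisional default, and confirm it on tissue.

Your fragment patterns show how well molecules survive, but an image also needs enough of them ejected and ionised. A typical 70 keV Ar/CO2 cluster carries only about 0.3 eV/u, near the level where yields fall away, and it lacks water's help with ionisation. For jobs like yours, 40 keV C60 gives more m/z 369.35 even though it breaks more molecules. Ar/CO2 can leave grey matter almost invisible.

C60 is an uncertain default too. It is excellent in some labs and barely detects grey-matter cholesterol in others, for reasons that have not been established.

Tune water to about 0.20 eV/u, then run each beam on untouched spare tissue at 1e12 ions/cm². Take about five regions each from cortex and corpus callosum, and compare their mean counts/(dose × area). Keep a beam that shows both clearly.

Standards cannot replace this step, because water's lead on pure films may not carry over to your sections. For occasional negative-mode jobs at m/z 385.35, use water at about 0.35 eV/u.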